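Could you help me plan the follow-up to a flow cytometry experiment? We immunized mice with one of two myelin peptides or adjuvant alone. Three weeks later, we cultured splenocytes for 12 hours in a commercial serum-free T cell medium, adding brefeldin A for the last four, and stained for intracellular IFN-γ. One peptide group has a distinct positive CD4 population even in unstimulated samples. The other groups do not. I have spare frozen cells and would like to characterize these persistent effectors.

Your unstimulated cells spent 12 hours in a commercial medium that may contain albumin or other proteins. One peptide can prime cells that respond to such an ingredient, leaving every other group negative. Those cells would stain just like persistent effectors, so compare media before you phenotype them.

First, prepare base RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual sodium pyruvate and penicillin-streptomycin. Leave out serum, albumin and serum replacements. This is suitable for splenocyte recall lasting up to 24 hours, but do not assume it will support an expansion culture.

Next, split every animal's thawed cells between RPMI and the commercial product, including the adjuvant controls. This pairing matters most. Comparing thawed cells in RPMI with your old fresh data would leave freezing as an explanation.

In each medium, set up no peptide, an irrelevant peptide and the immunizing peptide. Start with 400,000 cells per well and 20 µg/mL peptide, pooling replicate wells if you need more events. Make cell suspensions and peptide dilutions in the corresponding medium, and keep brefeldin timing and gates identical. Include a viability dye and a positive control.

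Then tabulate, by mouse and medium, the IFN-γ-positive percentage without peptide and the matching-peptide percentage minus that background. Your original subtraction may have understated recall if the same cells answer both stimuli.

Should the population reappear in commercial medium but disappear in RPMI with recall intact, report it as medium-dependent and move all groups to RPMI. Should recall disappear too, examine viability and the positive control. A population present in both media is more consistent with activation in vivo, although that remains unproven.

Support for this explanation is limited and comes from spot assays, so your paired samples must establish whether it applies here. Hold off on the word "persistent" meanwhile.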